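Dear Anjali,

Someone sorting adult mouse brain would naturally assume that everything stained by the astrocyte marker ACSA-2 is an astrocyte. Yet the dim events carry neuronal and blood vessel RNA into the sample, possibly because scraps of astrocyte membrane stick to other material.

Similarly, Atoh1-CreERT2 identifies touch-sensing Merkel cells in skin, but can label mostly other cells in the mouth, whose pressure responses look persuasive. Each marker gathers more than its user intends, and the extras lend their properties to the target.

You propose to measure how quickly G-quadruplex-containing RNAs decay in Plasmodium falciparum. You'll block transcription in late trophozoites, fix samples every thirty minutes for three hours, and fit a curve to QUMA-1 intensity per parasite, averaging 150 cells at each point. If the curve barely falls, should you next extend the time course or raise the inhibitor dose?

Either step takes for granted that a stain proven in another organism reports one thing here. When it reports two, the behaviour of the second gets ascribed to the first. Your second is DNA, which persists while transcripts decay. It would flatten the curve and make these RNAs seem remarkably stable. Unlike stray cells, it can't be excluded by choosing which objects to measure.

Despite QUMA-1's RNA selectivity in human cells, much of its signal in fixed P. falciparum is nuclear and DNase-sensitive, and only part responds to RNase. Try digestion before changing time or dose. At each point, give permeabilised slides an hour at 37°C with buffer, about 0.12 U/µl DNase, or RNases A and T1. Confirm DNA removal with DAPI, and fit only the DNase-resistant, RNase-sensitive component, provided it stands clear of background.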